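A dark indicator cell is easily mistaken for an uninfected one. In foamy virus assays, however, fluorescence depends on a viral activator called Tas, and many infected cells show no Tas activity, probably because the genomes they carry are silent or damaged. Counting bright cells therefore understates infection.

A comparable loss occurs when T cell receptors are selected by whether they make cells proliferate against a tumour. Some receptors support killing without measurable division, possibly for want of a second stimulus, and are thrown away. Both assays detect only the subset of positives that can complete an additional step.

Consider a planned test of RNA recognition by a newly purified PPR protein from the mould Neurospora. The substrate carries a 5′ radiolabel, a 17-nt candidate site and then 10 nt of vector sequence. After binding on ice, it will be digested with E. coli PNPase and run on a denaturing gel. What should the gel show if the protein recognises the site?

A shortened band would again represent a subset: those complexes that also bring an advancing exonuclease to rest. Recognition corresponds to infection or killing, and stalling to Tas activity or division. The vector sequence lets PNPase engage before it meets the protein, so the lane could be blank despite correct recognition. With one yeast PPR protein and Synechocystis PNPase, 8 nt apparently permits this, probably through displacement. Some tightly binding plant proteins do stall the enzyme, and laboratories' results vary, so for the Neurospora protein this remains a suspicion.

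To check it, make the first test with an RNA ending in a 3′ hydroxyl 0–1 nt beyond the site, and run the tailed design alongside. Score the short RNA by full-length survival relative to protein alone, including a protein titration, BSA and a nonbinding RNA. If both substrates bind in gel shifts but only the short one is protected, the tailed assay is giving a false negative. Locate the boundary separately, trying Dis3 on an RNA with about 9 nt before the site and 12 nt after it.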